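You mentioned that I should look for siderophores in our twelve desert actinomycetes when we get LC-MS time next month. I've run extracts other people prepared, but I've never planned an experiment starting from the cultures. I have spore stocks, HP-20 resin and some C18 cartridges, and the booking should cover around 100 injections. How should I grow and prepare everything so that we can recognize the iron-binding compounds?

I'd grow each strain with and without iron, then inject the low-iron extracts with and without an iron spike. Siderophores should be repressed by iron in the culture and shift mass when it's added to the vial.

1. Start a pilot now in three low-iron defined media, such as glycerol with asparagine, glucose with ammonium and succinate with ammonium, since a good producer can look negative on a single carbon source. Use plastic or acid-washed flasks, and test with CAS on days 3, 5, 7 and 10 to choose each strain's medium and harvest day. If phosphate interferes with CAS, try diluting supernatants and blanks fivefold in water before cutting it from the medium, which can lower yield.

2. Grow seed cultures from spores in tryptic soy broth for two to four days, wash twice, and inoculate 50 mL at 2%. Shake at 28 °C and 200 rpm, with three low-iron flasks and one with 100 µM ferric chloride per strain. Process uninoculated media too.

3. Shake the clarified supernatant for three hours with 2 g of HP-20, prewashed in methanol and then water. Rinse with water, elute with methanol, dry below 40 °C and freeze.

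4. Check the spent supernatant with CAS before discarding it. If activity remains, try C18 at about pH 3. Very polar siderophores may escape both and need freeze-drying and HILIC.

5. Redissolve in 1 mL of 20% methanol and centrifuge. Pool some of each strain's low-iron extracts, split the pool, and add fresh ferric chloride to one half at about 1 mM. Centrifuge again after an hour.

6. Run positive-mode MS/MS with a C18 water and acetonitrile gradient containing 0.1% formic acid. Four cultures and two pooled samples per strain make 72 injections, leaving 28 for blanks, quality controls, desferrioxamine B and negative-mode reruns.

Look for pairs separated by 52.911 in singly charged ions, often at different retention times. The iron complex should also have an iron-54 peak 1.995 lower, at about 6% intensity. Catecholate and carboxylate complexes can fall apart in acid, so rerun CAS-positive extracts that show no pairs in near-neutral ammonium acetate.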